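Today's reading keeps returning to one idea: a suppressed activity can remain large enough to matter. Electrophysiologists try to silence a neutrophil anion current by preventing swelling and replacing chloride. Yet exchanging the cell's contents with pipette fluid activates it anyway, and the replacement ions still pass through, inflating the recording.

Similarly, fibroblasts immortalised with large T protein supposedly lack the damage regulator p53. Severe, sustained DNA damage can still induce its target genes, probably because enough p53 escapes restraint. In both cases the machinery never left.

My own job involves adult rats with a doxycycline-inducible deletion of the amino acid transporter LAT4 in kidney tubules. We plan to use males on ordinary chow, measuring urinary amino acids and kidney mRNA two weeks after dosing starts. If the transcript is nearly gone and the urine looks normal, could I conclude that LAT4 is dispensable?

I would be equating an intervention with an absence, when any surviving machinery can keep a process going. Deletion is my version of chloride replacement or large T, and transporter already in the membrane is my lingering channel or p53. In mice, long-lived tubule cells keep about 70% of their cortical LAT4 at two weeks. I can only suspect this in rats, but it could make an important transporter look redundant.

Unlike those other remainders, mine should decay. I'll pilot two, four and five weeks, with a booster on days 28–30, and blot cortex and medulla membranes separately. I want about 90% cortical loss, which boosted mice reach by five weeks. Spare capacity could still conceal a defect, so before calling LAT4 dispensable I'll also compare urine after a week on isocaloric 18% or 40% casein.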